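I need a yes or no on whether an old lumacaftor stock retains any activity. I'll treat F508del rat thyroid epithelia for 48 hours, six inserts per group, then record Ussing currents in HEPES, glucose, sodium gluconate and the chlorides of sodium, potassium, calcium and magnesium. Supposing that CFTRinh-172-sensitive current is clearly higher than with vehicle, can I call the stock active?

**Best answer**

That's a sparse solution, and leaving out a supporting ingredient can hide a real response. Fly larvae, for instance, fail to avoid Erwinia-tainted food on plain agar, probably because the bacteria lack nutrients for making repellents.

Your bath has no phosphate, so expect rescued current to be around a quarter of what millimolar phosphate with apical sodium would allow. Wild-type is spared, so a percentage of wild-type would read low too.

But you're only asking whether any activity remains. The omission can conceal rescue, but it can't make a dead stock beat vehicle. Run it as planned, and take a clear increase as a yes.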